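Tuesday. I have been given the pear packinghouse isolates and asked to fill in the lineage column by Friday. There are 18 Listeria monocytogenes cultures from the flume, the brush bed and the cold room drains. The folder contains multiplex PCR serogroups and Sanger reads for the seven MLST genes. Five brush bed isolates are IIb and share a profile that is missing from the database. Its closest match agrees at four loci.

I need to place those five on a tree before calling them lineage I. Lineage III can be plentiful in packinghouses, and some of its strains type as IIb because they carry ORF2819. Another PCR would just detect that gene again.

I will concatenate the seven sequences, align them with references from all four lineages, and run neighbor joining. Clear clustering decides the lineage, even against the serogroup. If support is poor or the genes disagree, I will request a genome. A new profile proves nothing alone, so for now I am writing "unconfirmed, I or III possible."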